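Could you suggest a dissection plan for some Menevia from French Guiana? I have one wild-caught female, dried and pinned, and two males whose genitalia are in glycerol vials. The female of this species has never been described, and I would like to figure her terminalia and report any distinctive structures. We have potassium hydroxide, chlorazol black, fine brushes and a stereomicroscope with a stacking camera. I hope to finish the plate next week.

Your most important photographs come before you extend or clean her. Female mimallonids may have pouches beside the papillae anales containing loose setae, apparently from the male. Extension alone can force out the bulk of them, so a conventional finished preparation may conceal what she carried.

1. Begin with the males. Search the valve bases, membranous pockets and glycerol for thick, detached setae, and photograph these with minimal handling.

2. Macerate her abdomen and lower it gently into clean water or dilute ethanol. Give her separate dishes and tools, so that stray male setae cannot imitate transfer.

3. Leave the terminalia retracted, and do not brush, squeeze or flush them. Lift away only scales that obstruct the view. Inspect her submerged, then shoot ventral and dorsal stacks. Confirm that they are fit for your plate before continuing, because you cannot restore this state.

4. Write down where each pouch lies and how full it is, specifying whether sides refer to the moth or the picture.

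5. While she is soft, extend the segments slowly with rearward brush strokes, watching through the microscope. You need this to see how the pouches relate to the apophyses posteriores. Put anything released into labeled left and right microvials. If neither pouches nor lodged material appear, proceed routinely.

6. Retake both views and compare them with the originals for losses.

7. Now clean, stain lightly and make the final anatomical images, preserving any sacs attached to the apophyses. Keep her in glycerol with the saved contents.

8. Compare recovered setae with the males' and her own for length, thickness and shape. Sockets inside a pouch would suggest they grew there. Examine the walls of both pouches before calling them asymmetrical, since one may simply be fuller.

Describe structure and contents separately, and figure both states if they differ. These precautions rest on scant evidence. Matching setae would suggest transfer at mating without establishing function, number of matings or conspecificity, and empty pouches would not show that she was unmated.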